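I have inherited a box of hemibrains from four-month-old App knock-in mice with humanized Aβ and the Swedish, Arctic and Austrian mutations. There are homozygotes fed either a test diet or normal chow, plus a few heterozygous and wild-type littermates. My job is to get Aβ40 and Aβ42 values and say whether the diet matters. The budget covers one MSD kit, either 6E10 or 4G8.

My instinct says 6E10, since Arctic alters the stretch that 4G8 binds. But an altered site may still bind, and a map tells me nothing about background or which peptide forms are present. For young homozygous brain like mine, 4G8 is said to be more sensitive. It also sees mouse Aβ, which my wild types require, so I'll order it. I have little evidence for that ranking and no idea of the margin. If I can borrow a 6E10 plate, I'll dilute one pool on both and see which stays quantifiable longer.

I'll homogenize in Tris-buffered saline, spin for an hour at 100,000 g, and give the pellet three hours in 5 M guanidine. Soluble fractions go on neat and guanidine fractions at 1:20, against standards in 250 mM guanidine. Linearity and spike recovery need checking first.

What can I claim? Any constant under-reading should drop out of diet fold changes among homozygotes, and out of Aβ42/Aβ40 if shared. Heterozygotes mix two kinds of peptide, so I can't assume that there. Absolute genotype differences must wait for matching synthetic calibrators.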